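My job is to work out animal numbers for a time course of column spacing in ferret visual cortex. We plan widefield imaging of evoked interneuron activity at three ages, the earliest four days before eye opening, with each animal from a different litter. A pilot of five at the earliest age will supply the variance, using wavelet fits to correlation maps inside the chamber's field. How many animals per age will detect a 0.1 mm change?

Litter effects would normally complicate the count, but one animal per litter removes that problem. What gives me pause is borrowing a variance from an estimator that produces a figure whether or not its target exists. Without a signal, it may track some fixed part of the apparatus, and apparatus usually varies less than animals do.

Our pilot falls at the age when evoked interneuron activity is likely to spread across the field. Each map would then be nearly level out to the chamber's mask, and the fit would probably follow that edge toward a long wavelength. I'd see five closely grouped values, calculate that very few ferrets were needed, and underpower the older groups. Worse, when real patches emerged, their shorter wavelength would look like shrinking columns.

I can't give a number until I know what the pilot measures, since wavelets can produce a tight, sensible-looking spacing from maps that have no columns. For each pilot animal I'll fit a constant map through its own mask, with identical settings, and examine the paired differences and their confidence interval. I'll also look for repeating patches and a rebound in correlation with distance. If those checks fail, I'll record spacing as not established at that age and take the variance from older, clearly modular animals. I'll then budget for a real-versus-null test at every age, and compare spacing only between ages that show patches and pass it.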